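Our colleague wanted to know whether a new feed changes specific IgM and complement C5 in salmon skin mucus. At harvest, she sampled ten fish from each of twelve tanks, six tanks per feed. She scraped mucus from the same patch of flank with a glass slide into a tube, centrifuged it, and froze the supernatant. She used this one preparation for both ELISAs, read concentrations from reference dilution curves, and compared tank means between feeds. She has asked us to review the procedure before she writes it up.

Her procedure is sound, and one preparation can serve both assays.

Sharing a collection method between proteins becomes a concern when mucus is soaked into a wipe, gauze or cotton and then spun out. Those materials can retain some proteins while releasing others, so a material that suits IgM may make C5 read falsely low. In that case, each protein's recovery needs checking against an aliquot that met no absorbent.

Here the mucus went from a glass slide straight into a tube. There was no absorbent to retain anything, and her samples already resemble the control in such a check. Skin damage from scraping would matter for repeated sampling, but these fish were sampled once, at harvest.

She should finish in the usual way:

1. Check the collection notes for visibly bloody samples, since blood carries both proteins, and apply the same exclusion rule to both feeds.
2. Confirm that both feeds were represented on each plate and that blanks, controls and replicate wells were acceptable.
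3. Check that specific IgM signals exceed the negative control mean by three standard deviations. Flag those that do not, and consider an amplified ELISA if there are many.
4. Read each sample within the working range of its reference curve, then multiply by its dilution factor. Rerun samples above that range at a greater dilution.
5. Average the fish within each tank, separately for each protein, because feed was assigned by tank.
6. Compare the six tank means for one feed with the six for the other, and report each difference with its confidence interval.
7. State the collection method and body position, since IgM can vary along the fish.

She can then report her comparison as planned. No test of collection materials or second set of samples is needed.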